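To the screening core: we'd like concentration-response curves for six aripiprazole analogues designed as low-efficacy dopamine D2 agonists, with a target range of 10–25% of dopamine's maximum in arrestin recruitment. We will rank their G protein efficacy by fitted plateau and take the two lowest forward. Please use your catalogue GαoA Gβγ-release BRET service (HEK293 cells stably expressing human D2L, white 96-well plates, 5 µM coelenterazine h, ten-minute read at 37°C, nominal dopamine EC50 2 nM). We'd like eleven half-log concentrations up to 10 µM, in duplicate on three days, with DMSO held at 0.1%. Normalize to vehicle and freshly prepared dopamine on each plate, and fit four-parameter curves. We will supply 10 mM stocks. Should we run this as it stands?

The decision rests on differences between fitted plateaus, so I need those to reflect efficacy. Eleven half-log points run from 0.1 nM to 10 µM, which should define the upper plateau for analogues with anything like aripiprazole's affinity. DMSO is matched, fresh dopamine limits oxidation, and three days of duplicates is reasonable. Slow binding could shift potency at ten minutes, but matters much less at saturating concentrations.

Yet I can picture excellent curves that send the wrong two compounds forward. Normalizing to dopamine treats its maximum as a measure of receptor activation, when it may be the ceiling of the G protein sensor. Arrestin recruitment has little amplification, whereas D2 couples very efficiently to GαoA, and a stable line may have substantial receptor reserve. Compounds giving 10 to 25% in arrestin could then all approach dopamine's plateau, though labs differ on whether such weak agonists get that high with GαoA. I would be ranking noise, and might also mistake the amplification for G protein bias. The 2 nM dopamine EC50, far below its typical low-affinity binding constant in the high nanomolar to micromolar range, makes this a real concern, although it doesn't prove that these analogues will saturate the response.

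More replicates would do little for plateaus compressed against a ceiling, and ranking by EC50 would confound efficacy with affinity. The cheap test is to reduce the number of working receptors in the same cells. With spare receptors, partial irreversible inactivation shifts dopamine's curve rightward before lowering its maximum, while weaker agonists lose plateau height sooner and spread apart. Without reserve, dopamine's maximum falls straight away.

I wouldn't commission the full run as it stands. I'd first ask for a one-day comparison of untreated cells with cells given graded phenoxybenzamine pretreatment and a thorough washout, testing a dopamine curve and all six analogues at a nominally saturating 1 µM. If the untreated responses are already well below dopamine and clearly separated, the catalogue service can go ahead. Otherwise, I'd run the full design at the pretreatment that separates them while preserving a good dopamine signal. Compression is still only a risk, but I'm confident it warrants that day before choosing two compounds.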